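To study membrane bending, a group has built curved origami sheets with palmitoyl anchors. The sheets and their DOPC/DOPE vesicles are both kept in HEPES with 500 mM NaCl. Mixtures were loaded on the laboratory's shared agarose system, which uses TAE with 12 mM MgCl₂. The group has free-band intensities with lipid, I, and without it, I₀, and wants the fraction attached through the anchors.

The gel reintroduces the magnesium that the incubation excluded. In the wells, sodium escapes and magnesium can bridge DNA to lipid. Lost intensity therefore contains anchored signal A plus bridged signal B, giving 1 − I/I₀ = (A + B)/I₀. Isolating A requires eliminating B. Keep the salty, magnesium-free samples, but cast and run the gel in magnesium-free 0.5× TAE in ice water, then recalculate. Findings differ across laboratories, so inspect folding by microscopy and test that B vanishes: anchorless sheets should give I ≈ I₀ at the greatest lipid concentration.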